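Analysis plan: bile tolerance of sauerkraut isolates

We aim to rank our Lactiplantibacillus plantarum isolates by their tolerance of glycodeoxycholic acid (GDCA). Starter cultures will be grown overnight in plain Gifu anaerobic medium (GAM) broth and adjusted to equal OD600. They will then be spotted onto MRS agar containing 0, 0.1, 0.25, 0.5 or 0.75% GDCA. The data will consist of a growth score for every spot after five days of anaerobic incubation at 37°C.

The cells meet GDCA only on agar. In liquid GAM, limited evidence indicates that 0.1% GDCA can gradually solidify cultures and prevent repeated OD600 sampling. Six-hour broth assays therefore use 0.05%, while glycocholate, taurocholate and even the closely related taurodeoxycholate stay at 0.1%. Our only broth is bile-free, so we will keep the full concentration range. Provided an isolate grows on the control plate, its minimum inhibitory concentration will be the lowest concentration preventing visible growth, or above 0.75% if it grows throughout. Higher values will rank as more tolerant.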